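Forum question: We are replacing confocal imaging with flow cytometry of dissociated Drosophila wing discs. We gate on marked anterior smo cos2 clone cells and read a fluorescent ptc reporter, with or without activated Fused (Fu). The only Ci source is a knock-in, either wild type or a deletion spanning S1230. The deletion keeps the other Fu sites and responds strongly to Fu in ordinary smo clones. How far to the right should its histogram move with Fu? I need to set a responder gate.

Best answer: In cells lacking Cos2, activated Fu strongly stimulates Ci with intact Fu sites, but it fails to stimulate, and often inhibits, Ci missing a site cluster. The instrument does not change this. Expect wild type to move right and your deletion to move left or stay put.

Its response in ordinary smo clones is a poor guide, because those cells have Cos2, which probably helps Fu work through an incomplete set of sites. A gate that counts only brighter cells would miss a fall.

Choose detector settings that leave room in both directions. For each allele, at matched gene dose, subtract the background-corrected median without Fu from the median with Fu, and test two-sided across independent preparations. Confirm that wild type rises, which shows that the kinase works. Run the Cos2-containing clones alongside, and stain full-length Ci to separate lower activity from lower abundance.

The evidence is limited to membrane-tethered Fu, and the inhibition is unexplained. Your deletion also removes more than S1230, so use point mutants before blaming that site.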